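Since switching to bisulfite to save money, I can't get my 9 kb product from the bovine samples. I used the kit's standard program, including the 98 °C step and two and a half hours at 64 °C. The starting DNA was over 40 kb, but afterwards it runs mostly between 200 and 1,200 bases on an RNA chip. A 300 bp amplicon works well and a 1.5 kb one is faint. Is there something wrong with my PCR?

Your PCR is probably fine. The bisulfite treatment has broken the template, as it normally does, because hot, acidic conditions cause base loss and strand cleavage. With most fragments between 200 and 1,200 bases, a strong 300 bp product, a faint 1.5 kb product and nothing at 9 kb are just what you'd expect. Extra cycles or another polymerase won't rescue these samples, and gentler bisulfite programs are unlikely to give both complete conversion and 9 kb strands.

If you need the whole 9 kb on one molecule, go back to your previous method, starting from untreated DNA. For enzymatic conversion, skip shearing, mix gently, avoid overdrying the beads and use a uracil-tolerant long-range polymerase with about a minute of extension per kilobase. That length is demanding even on intact converted DNA, so run a 3 to 5 kb amplicon alongside on one or two samples before committing the rest. Overlapping products of that size are a reasonable fallback.

If you only need methylation levels across the region, keep the bisulfite and tile it with amplicons of 250 to 400 bp, which also lets you use the DNA you've already converted. Allow roughly 30 to 40 amplicons for full coverage, or fewer if you target just the CpGs of interest. Start with 10 to 20 ng per reaction and 35 to 40 cycles, keep primers off CpGs, and check that conversion at non-CpG cytosines is about 99%. You will lose linkage between distant sites, and can assign alleles only where an amplicon contains an informative SNP.

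If you need long-range methylation and have a few micrograms of the original DNA, native nanopore sequencing with Cas9 enrichment avoids conversion altogether, and your 40 kb material is well suited to it. Before choosing, compare the total cost per sample, because the primers and labour for dozens of short amplicons can easily swallow the saving on the kit.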